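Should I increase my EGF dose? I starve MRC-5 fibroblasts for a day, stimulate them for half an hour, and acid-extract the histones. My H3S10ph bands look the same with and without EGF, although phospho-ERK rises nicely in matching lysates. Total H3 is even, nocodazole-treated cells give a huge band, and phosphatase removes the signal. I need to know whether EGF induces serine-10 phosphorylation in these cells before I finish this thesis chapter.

Your band comes from those phosphorylated tails that your antibody can bind, and for many S10ph antibodies that excludes tails dimethylated at lysine 9. In starved lung fibroblasts, the excluded form can be a few times more plentiful than S10ph alone, and it is the one that detectably increases with EGF. A responding culture can thus produce identical bands. Your controls demonstrate phosphate recognition, but they leave this gap untested.

**Before raising the dose, reprobe your extracts with anti-H3K9me2S10ph and keep your current antibody for comparison.**

Start with a nitrocellulose dot blot for each antibody. Apply 0.5 and 1 µg of four H3 peptides: unmodified, K9me2, S10ph and K9me2S10ph. Phosphorylated K9me3 and acetylated peptides are useful extras. The new reagent should recognize K9me2S10ph exclusively. If the old one misses that spot, you have found its blind spot.

For fresh samples, keep your 24-hour starvation and use 750 pM EGF against vehicle. Harvest at 30 minutes, as the signal fades afterward. Check that the groups have the same cell cycle distribution, since extra mitoses can mimic induction.

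Probe separate, BSA-blocked membranes for the two marks and total H3. The dual mark is faint, so determine a linear loading range for every antibody. Don't bother looking for a drop in H3K9me2, as the fraction converted is too tiny to see.

For each lane, take mark ÷ total H3, and divide the result by the vehicle group's average ratio. Report two fold changes without comparing raw brightness between antibodies. Your initial scatter should guide replicate numbers, which may reach double figures.

A real increase should disappear after MSK2 knockdown or pretreatment with SB747651A (5 µM for two hours), but survive MSK1 knockdown. Mass spectrometry can distinguish the modification combinations if you remain unsure.

Experience differs among labs, and the direct comparison has little support across cell lines or time points, so let your paired blots decide whether this applies to your cells. Even two flat results would leave promoter-specific changes possible.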